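Dear student,

A food scientist would naturally assume that a gel which squashes easily has a weak protein network. Yet thick legume suspensions trap air, and heating enlarges the bubbles. The finished gel can test soft, probably because of those holes, even though its network may be sound.

An ecologist might likewise read a land cover score as the percentage of ground covered. When the score combines several maps, though, it also drops wherever they contradict each other, and species recorded there seem to dislike most habitats. Both researchers risk attributing to one property what another has contributed.

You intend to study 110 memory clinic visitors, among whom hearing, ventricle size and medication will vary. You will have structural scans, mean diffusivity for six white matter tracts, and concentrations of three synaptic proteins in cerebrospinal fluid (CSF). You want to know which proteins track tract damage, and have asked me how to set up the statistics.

You too will compare subjects whose construction could affect the readings, and such differences tend to get reported as differences in quality. Think of the ventricles as your bubbles, or your contradictory maps. Large ones may raise diffusivity by contributing CSF to tract voxels, and may also dilute the proteins. With both readings shifted, you could name a protein as a marker of damage when it mostly follows fluid volume.

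Please don't rely on a fractional anisotropy cutoff or a white matter volume covariate, as the association can persist through both. Measure ventricular and intracranial volumes, regress the first on the second, and keep the standardised residual. Fit every protein and tract with age and sex, then again with this residual. Unlike bubbles, enlarged ventricles can belong to the damage you seek, so adjustment may remove true signal. Show both coefficients, and describe any that shrinks markedly as inseparable from ventricular enlargement.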